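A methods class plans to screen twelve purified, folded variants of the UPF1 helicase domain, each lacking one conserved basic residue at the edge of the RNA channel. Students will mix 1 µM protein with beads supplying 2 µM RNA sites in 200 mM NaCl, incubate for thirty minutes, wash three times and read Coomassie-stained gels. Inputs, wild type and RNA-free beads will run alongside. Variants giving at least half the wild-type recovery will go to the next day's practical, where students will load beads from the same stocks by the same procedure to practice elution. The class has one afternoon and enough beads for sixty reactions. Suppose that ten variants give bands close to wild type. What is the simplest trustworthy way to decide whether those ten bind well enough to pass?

What does passing have to predict? It has to predict that a variant will load onto beads well enough for tomorrow's elution practice, with half the wild-type recovery as the threshold.

Could a strong band hide weakened binding? It could, though labs have had mixed results on whether a band stays strong after one RNA contact is removed. With 2 µM sites and 1 µM protein, at least 2 − 1 = 1 µM of sites remain free. A dissociation constant of 10 nM would then give about 1/(1 + 0.01), or 99%, bound before washing, while 100 nM would give about 1/(1 + 0.1), or 91%. I would not see that tenfold difference by Coomassie staining.

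Does that matter here? It would if I wanted to claim that the residues contribute nothing to affinity. But tomorrow's students will use the same stocks and procedure, so a weaker variant that loads well today should load well again. A titration would spend beads without changing the decision.

Could the salt or washes distort recovery? They may strip variants that dissociate quickly, but these ten have already survived exactly the treatment they will get tomorrow.

Could the beads themselves be holding the protein, or collecting aggregates formed during the thirty minutes? Folded proteins can still stick, but that would also produce a band with RNA-free beads, which are already included. Likewise, the inputs would reveal an overly concentrated stock, and comparing each band with its own input cancels any small staining difference from losing a basic residue.

Is one gel reading precise enough? I would hesitate over a band near the cutoff, but ordinary loading variation is unlikely to make less than half look like full recovery. Twelve variants and wild type on both kinds of beads take 13 × 2 = 26 reactions, leaving 60 − 26 = 34, so the planned screen fits comfortably.

What would I do, then? I would read the planned gels and pass each of the ten whose recovery, judged against its input and RNA-free lane, is clearly at least half that of wild type, with no further experiment. I expect all ten to pass, and I am confident that those that do will load well for the practical.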